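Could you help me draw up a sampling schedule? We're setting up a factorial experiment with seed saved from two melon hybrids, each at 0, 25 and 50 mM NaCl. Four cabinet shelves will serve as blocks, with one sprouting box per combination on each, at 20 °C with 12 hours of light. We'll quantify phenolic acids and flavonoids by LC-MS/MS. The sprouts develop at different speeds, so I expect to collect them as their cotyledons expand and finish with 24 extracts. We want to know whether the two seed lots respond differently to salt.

Plan for 48 extracts, with an early and a late sample from every box. Melon sprouts that reach full expansion a week apart are chemically different even without salt. The later ones average about fourfold higher in hydroxycinnamic acids and fourfold lower in hydroxybenzoic acids, which is generally more than mild salt achieves. If salt delays more sprouts in one lot, whole-box extracts could show different responses purely because the mixtures changed. Neither blocking nor a selective detector removes that ambiguity.

There has been no direct comparison of split and pooled sampling, but your question calls for information that mixing would discard.

1. Sow equal seed numbers, randomize boxes within shelves, and label two collection tubes for each box.

2. Schedule picks for days 6 and 14 after sowing in the controls, days 7 and 15 at 25 mM, and days 7 and 16 at 50 mM. Treat these as starting dates, and take only sprouts whose cotyledons are fully expanded.

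3. Record each pick's date, count and fresh weight. Freeze-dry it separately and record its dry weight.

4. Extract every pick on its own, randomize the injection order, and express individual compounds per unit dry mass. Don't rely on their sum, which hides much of the cohort difference.

5. For each compound, fit seed lot, salt, cohort and their interactions. Include shelf as a block and box as a random effect, because two picks from one box are not independent replicates.

6. Examine the interactions before averaging anything. Salt can raise a compound in one cohort without clearly changing it in the other, and some flavonoids shift in opposite directions between cultivars. Be prepared for weak salt responses.

7. Tabulate cohort shares and harvest days for every combination, so that delayed development is visible as its own result.

Then answer your question by comparing the two lots' salt responses among early sprouts, and again among late sprouts.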